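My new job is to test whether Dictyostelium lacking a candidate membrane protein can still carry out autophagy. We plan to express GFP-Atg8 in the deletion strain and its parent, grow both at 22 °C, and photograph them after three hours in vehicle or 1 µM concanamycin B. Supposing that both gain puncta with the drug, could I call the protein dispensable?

I'd be taking a response to a blocker as proof that the blocked process was running. That fails whenever the treatment also changes something else capable of producing the response. I remember that iodide, applied repeatedly to flower buds to remove hydrogen peroxide, also raises the petals' superoxide signal, for unknown reasons. Altered cell shapes can't then be pinned on peroxide alone.

For me, the alternative source is reporter collecting outside autophagosomes. Concanamycin can change counts in autophagy-deficient amoebae by two hours, probably as a side effect, and we'd be waiting three. If it adds spots, I could dismiss a protein that autophagy really needs. So no, I couldn't say that yet.

I need a known null to set the clock: an atg1 knockout with the same reporter. I'll follow it and the parent at 30, 60, 90 and 120 minutes, judging drug minus vehicle because the null may start with aggregates. I must wait until lysosomes are impaired and the parent reliably accumulates puncta, but stop before the null responds, full inhibition or not. Then I'll test our deletion strain at that time, with the null alongside.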